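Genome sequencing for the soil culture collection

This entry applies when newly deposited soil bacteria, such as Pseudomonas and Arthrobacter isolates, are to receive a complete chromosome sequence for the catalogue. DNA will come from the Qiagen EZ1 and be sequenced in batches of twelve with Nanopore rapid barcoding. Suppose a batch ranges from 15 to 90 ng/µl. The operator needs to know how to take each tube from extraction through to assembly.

Do not make up for a low concentration by adding more extract. Rapid library preparation is inhibited by more than 2 µl of EZ1 eluate. This rule reflects accumulated bench practice rather than a recorded comparison, and it takes priority over the kit's 400 ng target.

1. Quantify every extract by Qubit and double the reading in ng/µl. The result is the mass available in 2 µl, which decides how the sample is handled.

2. Compare that mass with 125 ng. In Salmonella, with SQK-RBK004 and R9.4.1 flow cells, roughly this much unpurified DNA can close the chromosome. Use it as the starting value for our soil species.

3. If the mass is near or above 125 ng, combine 2 µl of eluate with 5.5 µl of water. This fills the 7.5 µl sample volume while limiting what the transposase is exposed to. Skip purification for these tubes, since in Salmonella it makes no detectable difference to depth, read length or closure.

4. If the mass is well below 125 ng, clean the extract, because inputs that small are untested. Add 1× AMPure beads, mix by flicking, and wash as the manufacturer instructs. Air-dry for up to 20 minutes and elute in 20 µl of water. This concentrates the DNA and lowers inhibitor levels, whether they come from the elution buffer or from earlier extraction steps.

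5. Requantify each cleaned sample, as recovery varies. Take up to 400 ng in 7.5 µl, since DNA in water is not subject to the 2 µl limit.

6. Barcode the batch and sequence for 48 hours to build up coverage. Assemble with Flye, and try Canu if a chromosome stays open, because a second assembler sometimes closes it.

For the batch described, send tubes of about 60 to 90 ng/µl straight to dilution, and put those supplying far less, such as the 15 ng/µl tube, through beads first.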